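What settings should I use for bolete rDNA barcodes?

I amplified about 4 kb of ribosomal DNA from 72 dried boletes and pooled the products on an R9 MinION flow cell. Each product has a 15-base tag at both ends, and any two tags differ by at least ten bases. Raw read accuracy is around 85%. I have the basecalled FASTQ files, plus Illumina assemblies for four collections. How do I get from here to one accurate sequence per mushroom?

The choice that matters most is how strictly you match the tags. Require both, and allow two edits in each, even though many reads will go unassigned.

Four edits looks safe because tags d edits apart tolerate k errors when 2k + 1 ≤ d. But that assumes the tag is correctly located and has no more than k errors. Your reads can carry more, the search can land on flanking sequence, and indels can bring tags closer than their mismatch counts suggest. Reads then enter the wrong bins, and the consensus may not outvote them. Error can rise roughly tenfold.

1. Demultiplex at two edits, setting the primer tolerance separately.
2. Filter by quality and length, then count reads per mushroom. You need at least 30 and should plan for 100 or more.
3. Retry those below 30 at three edits. If they are still short, resequence instead of going to four.
4. Cluster each bin or search it against a local reference library. Other boletes from your pool suggest tag crossover. Moulds or fly larvae may have come from the mushroom itself, and stricter matching will not remove those.
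5. Build and polish each consensus.
6. Compare with your Illumina assemblies, both counting and ignoring indels. Expect about 0.1–0.2% error.

To check depth, draw repeated random subsamples of, say, 20, 50, 100 and 300 reads from well-covered collections with references. Build a consensus from each, and sequence more if error is still falling at your planned depth.

The evidence for these cutoffs is narrow, so test them. Demultiplex at several tolerances, counting reads in unused tag combinations or wrong taxa, and stay below the setting where their share jumps. If loosening changes a well-covered consensus, distrust the looser version. If strict matching costs too many reads, consider more widely separated tags of 20–30 bases next time.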